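A parasitologist would naturally assume that Leishmania cells which exclude a death stain will grow again. Yet after some drug treatments, most such cultures fail to recover. The stain reports intact membranes, and division takes more than that. Why lines differ is unknown.

I also read that Bacillus spores can keep a plasmid's resistance marker yet show none of its fluorescent surface protein. The reason isn't established, but glowing also takes expression, maturation and attachment. Both tests certify just one prerequisite.

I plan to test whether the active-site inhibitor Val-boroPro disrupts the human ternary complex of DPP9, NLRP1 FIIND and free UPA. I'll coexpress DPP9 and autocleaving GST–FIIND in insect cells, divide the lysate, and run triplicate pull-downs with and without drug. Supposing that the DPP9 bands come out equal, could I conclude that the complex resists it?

My band would also report a single prerequisite, so it could stay strong with the finished product missing. It corresponds to the excluded stain or the resistance marker, while ternary assembly corresponds to regrowth or fluorescence. I might declare a complex drug-resistant without ever having made it.

Here the missing step is known. Cleaved FIIND can hold its UPA subdomain so tightly that too little comes free. FIIND alone still pulls down DPP9, even with Val-boroPro, but that weak pair dissociates during SEC–MALS.

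Labs disagree on this, so I'll check my material. I'll add a third virus encoding SUMO joined directly to UPA at residue 1213, then compare preparations with and without it by SEC–MALS at 0.5–1 mg/ml. Bare DPP9 gives 190–200 kDa. Only once I have a leading peak near 250–265 kDa will I ask whether the drug removes it.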